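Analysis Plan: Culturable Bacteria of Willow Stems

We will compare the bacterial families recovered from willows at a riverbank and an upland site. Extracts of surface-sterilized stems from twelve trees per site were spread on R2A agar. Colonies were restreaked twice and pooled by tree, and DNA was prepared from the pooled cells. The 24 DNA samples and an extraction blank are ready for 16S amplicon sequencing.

We will use the facility's standard V4 protocol. Host reads become a problem when DNA comes directly from plant tissue, where chloroplast and mitochondrial rRNA genes can vastly outnumber bacterial copies. Such material calls for a pilot with chloroplast-discriminating primers and size selection, whose success varies between labs, followed by blocking oligos if needed. Our DNA comes from restreaked bacterial colonies, so that source of competition is absent and those measures are unnecessary.

All samples and the blank will be amplified, indexed and sequenced together under one protocol. We will filter reads for quality, remove chimeras and assign taxonomy. That routine classification will also confirm that the reads are bacterial and show any contaminants in the blank.

Rarefaction curves will set a common depth. We will then record the families present in each tree's pool, calculate Jaccard distances and test the site difference with PERMANOVA, treating trees as replicates. Conclusions will apply to bacteria recoverable on this medium at these two sites.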